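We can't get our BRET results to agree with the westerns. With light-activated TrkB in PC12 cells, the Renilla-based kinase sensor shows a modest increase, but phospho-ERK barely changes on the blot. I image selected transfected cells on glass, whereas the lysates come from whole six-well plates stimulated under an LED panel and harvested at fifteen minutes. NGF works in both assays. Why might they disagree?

My best bet is that the blot dilutes a real response. You image selected transfected cells, but lyse everything, and PC12 transfection is often inefficient. NGF reaches endogenous TrkA in nearly every cell, so it doesn't control for this.

1. Too few cells respond. If 10% of cells triple their phospho-ERK, the lysate rises only 1.2-fold. Count receptor-positive cells in random fields, and enrich by sorting, selection or lentiviral transduction if needed. Alternatively, cotransfect GFP-ERK2, which runs near 70 kDa and gives a separate phospho-ERK band from the transfected cells.

2. The panel delivers too little light. Measure irradiance at the cells in both setups and match the wavelength and pulse pattern. For a blue-light receptor, try roughly 0.2, 1 and 5 mW/cm², checking that the medium doesn't warm.

3. Fifteen minutes misses the peak. ERK can fall quickly after brief illumination, while the sensor may lag. Harvest at 0, 2, 5, 10, 15 and 30 minutes, lysing immediately on ice with phosphatase inhibitors.

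4. The dark control is already active. Room light or high receptor expression can raise basal ERK. Handle plates under red light, reduce the receptor DNA, and starve in 0.5% serum for at least four hours.

The quickest way to separate these is to stimulate under the panel, fix at 0, 5 and 15 minutes, and stain for phospho-ERK alongside the receptor tag, with NGF as a positive control. A few bright, receptor-positive cells indicate dilution, a signal only at five minutes indicates timing, and staining in the dark indicates basal activity. If only NGF works, suspect the panel.

If staining is also negative after stimulation on the microscope, repeat the BRET with sensor alone or kinase-dead TrkB, using the same pulses. If you use RLuc8 with coelenterazine-h, seconds of light near 440 nm can dim the donor and raise the ratio for up to about two minutes, mimicking activation. If the control rises too, exclude those frames or try brief 490 nm pulses, checking that they still activate your TrkB. Otherwise, quantified staining is a perfectly good replacement for the western and a closer match to your imaging.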